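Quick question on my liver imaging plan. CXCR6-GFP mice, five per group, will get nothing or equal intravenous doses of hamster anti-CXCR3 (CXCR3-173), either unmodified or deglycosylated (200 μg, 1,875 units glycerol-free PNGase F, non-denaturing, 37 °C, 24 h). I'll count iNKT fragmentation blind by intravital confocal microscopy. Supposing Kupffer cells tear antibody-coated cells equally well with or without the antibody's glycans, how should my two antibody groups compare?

If glycans make no difference to tearing, what matters is whether both preparations coat iNKT cells equally, so I'm looking for anything else the digestion might change.

My first thought is that only one antibody spends a day at 37 °C and loses sugars that help stabilize its Fc. To reduce fragmentation, that would have to destroy enough binding, or cause enough aggregation and clearance, to leave cells appreciably less coated. IgG generally tolerates this mild treatment, and removing Fc glycans usually preserves antigen binding and short-term circulation. I wouldn't expect a meaningful loss, and a mock-incubated antibody with a flow cytometry titration would confirm that.

Next I wonder about PNGase F entering the mouse with the antibody. It would have to strip enough host glycoprotein to alter Kupffer cell behavior. But this is a small mass of enzyme, diluted into blood full of competing glycoproteins, and it works slowly on folded substrates. An effect during acute imaging seems unlikely.

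Finally, digestion under native conditions can be incomplete. That wouldn't change my prediction, since under this supposition glycosylated and deglycosylated molecules work equally well. It would matter when arguing backwards from equal counts, because a failed digest would look the same. A long incubation with this much enzyme is reasonable, and I'd verify it by heavy-chain mobility shift and a lectin blot or mass spectrometry.

So I'd expect the two antibody groups to show about the same amount of iNKT fragmentation, both above the untreated mice. A clear fall toward baseline with deglycosylated antibody that still binds normally would contradict the supposition and point to glycan-dependent recognition, most likely through Fcγ receptors, with complement a possible contributor.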